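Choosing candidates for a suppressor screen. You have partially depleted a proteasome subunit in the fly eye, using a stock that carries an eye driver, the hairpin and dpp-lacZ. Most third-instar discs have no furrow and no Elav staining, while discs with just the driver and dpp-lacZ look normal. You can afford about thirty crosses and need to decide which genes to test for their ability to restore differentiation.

Most people would start with a list of furrow initiation genes. Hold those crosses until you have seen the knockdown without dpp-lacZ. A reporter that healthy discs tolerate can push weakened discs from poor furrow progression to no furrow at all, so you could be screening against the wrong defect.

Raise driver-only and knockdown larvae, each with and without the reporter, at one temperature and preferably as siblings. Using Elav and morphology, record how many discs have a furrow, the eye field area, and the share of that area that is Elav-positive. If the knockdown's effect depends on the reporter, treat that chromosome as a modifier and remove it from the screening stock.

Choose candidates from the reporter-free phenotype, confirmed with a second hairpin and a rescue transgene. Photoreceptors at the posterior midline mean that initiation happened. Stain these discs for phospho-Mad before favoring Dpp genes, and consider Wingless if staining is unchanged.

Nobody knows how common such interference is. Keep the original stock if severity matches with and without the reporter and could still get worse.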